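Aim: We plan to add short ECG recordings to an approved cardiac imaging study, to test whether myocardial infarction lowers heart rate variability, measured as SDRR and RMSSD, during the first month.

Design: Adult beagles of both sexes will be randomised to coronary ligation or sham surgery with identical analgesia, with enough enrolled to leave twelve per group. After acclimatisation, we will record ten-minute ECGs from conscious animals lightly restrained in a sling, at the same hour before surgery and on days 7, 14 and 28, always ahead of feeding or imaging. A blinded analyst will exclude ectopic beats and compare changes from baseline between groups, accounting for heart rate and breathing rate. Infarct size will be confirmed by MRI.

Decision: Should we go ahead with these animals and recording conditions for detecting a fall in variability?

A fall in variability is only detectable if there is plenty to lose at baseline, and conscious dogs suit us well in that respect. They have strong resting vagal tone and pronounced respiratory sinus arrhythmia, so we expect high starting values, especially for RMSSD. Ten minutes should supply several hundred to a thousand beats, enough for both measures as long as we read SDRR as a short-term index.

The sling could undermine this if it frightened the dogs, since vagal withdrawal would push both groups towards a floor. But the restraint is light, the animals will be acclimatised, and beagles generally settle well. Any further habituation over the month should also appear in the shams. Recording at the same hour and ahead of feeding and imaging keeps daily rhythms, digestion and that day's anaesthetic out of the comparison.

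Drugs given earlier could linger, and opioids in particular can raise vagal tone in dogs. The surgical anaesthetic should have cleared by day 7, however, and any remaining analgesic is matched between groups, as is recovery from the chest incision. Ventricular ectopy could inflate variability and hide a fall, but it is usually heaviest in the first few days after ligation, and our blinded analyst will exclude what remains. Panting or a faster heart rate could mimic a loss of vagal modulation, and we already account for both rates.

The remaining concern is that blood can reach the ligated territory through the dog's collateral vessels, leaving some infarcts small. MRI will show whether that happened, so we would not mistake a weak injury for an absent autonomic response. Variability may also recover partly within the month, which our three postoperative recordings should capture. With twelve per group and each dog compared with its own baseline, we have a reasonable chance of seeing a substantial fall, although a subtle one could escape us.

We are fairly confident that these animals and recording conditions suit the question, and we should go ahead as planned.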